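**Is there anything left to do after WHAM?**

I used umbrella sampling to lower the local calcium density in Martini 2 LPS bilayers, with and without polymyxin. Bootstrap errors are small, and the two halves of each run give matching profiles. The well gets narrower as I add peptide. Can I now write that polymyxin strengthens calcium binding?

Not yet, because a patch that has stopped moving also gives small errors and matching halves. Calcium loss can freeze Martini 2 LPS headgroups along with their ions and water, and with more peptide it takes less loss. You may be comparing a glass with a fluid, which could flip your answer.

Go through all the windows using one fixed averaging time. Draw separate top-down density maps for calcium, LPS core and the water among the headgroups. Trust the water most, since LPS is sluggish regardless. From those frames, also get each lipid A phosphate's RMSF = √⟨|x − ⟨x⟩|²⟩, where x is its position, and plot the mean against calcium density. Freezing starts where maps turn spotty and RMSF sinks below that of an unbiased bilayer without peptide.

Shade those ranges on your profiles and draw conclusions only where no system is shaded. If nothing remains, or narrowing follows freezing, say that binding and freezing cannot be separated. This filtering hasn't been validated as a correction, so test the trend's direction atomistically with identical checks.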